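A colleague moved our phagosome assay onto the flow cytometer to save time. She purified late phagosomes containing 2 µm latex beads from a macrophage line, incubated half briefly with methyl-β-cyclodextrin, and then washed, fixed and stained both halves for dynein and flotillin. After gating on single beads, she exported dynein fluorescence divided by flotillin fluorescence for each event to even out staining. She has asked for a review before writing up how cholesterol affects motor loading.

The denominator is flotillin, a protein that cyclodextrin can remove from these membranes. Expect brief extraction to take away about half of it, along with half the Rab7, while dynein remains bound but less clustered. Relative to control, her ratio equals the fraction of dynein retained divided by the fraction of flotillin retained. It would read about 1/0.5 = 2 with no motor gained, on a cytometer just as on a blot. Switching to Rab7, dynein's recruiter, would repeat the error.

The first revision matters most.

1. Export each channel separately. A single-bead event is already one phagosome, so compare background-subtracted intensities at identical settings within the detector's linear range. Extend this to 0, 10, 20 and 30 mM cyclodextrin for 15 minutes at 22°C, and confirm extraction with filipin. Cross-check with unsaturated blots of samples matched by OD600 against a bead standard curve.

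2. Add confocal imaging, because total fluorescence cannot reveal clustering. Trace dynein around at least 20 coded phagosomes per condition. The mean should agree with the cytometer and blot. If it holds while the standard deviation along the trace drops, dispersal is likely, although diffraction hides the fine structure.

3. Test unfixed aliquots for motile fraction and speed. In an optical trap, compare time above half-maximal load at matched stall forces. Poor teamwork produces fewer movers and shorter stalls, with normal speed in those still moving. Expose dynein-coated beads to the drug to exclude direct inhibition.

4. Before blaming dispersal, separate it from Rab7 loss, since cyclodextrin causes both. Repeat the transport assays with purified lipophosphoglycan, verifying that clusters disperse while cholesterol, Rab7 and dynein stay.

Not every laboratory sees this retention pattern, so her separate channels must decide what she reports. Longer incubations or treatment of whole cells would need their own measurements.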